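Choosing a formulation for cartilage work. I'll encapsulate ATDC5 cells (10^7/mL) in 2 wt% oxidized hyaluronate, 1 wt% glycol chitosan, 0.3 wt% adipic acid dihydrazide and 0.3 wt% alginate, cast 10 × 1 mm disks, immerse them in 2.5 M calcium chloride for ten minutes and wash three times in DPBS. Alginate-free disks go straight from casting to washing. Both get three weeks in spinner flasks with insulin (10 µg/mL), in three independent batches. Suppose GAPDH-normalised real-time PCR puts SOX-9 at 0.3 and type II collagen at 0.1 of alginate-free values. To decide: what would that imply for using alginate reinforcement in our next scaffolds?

I notice that only the alginate disks get the calcium bath, so I need to size that up before blaming the polymer. At 2.5 M, calcium chloride is nominally 7.5 osmolar, about 25 times physiological, and far above the usual 50 to 100 mM for cross-linking. Could the gel protect the cells? Ions need only a few minutes to diffuse the 0.5 mm to the midplane, and 0.3% alginate binds a negligible share. I'd expect severe dehydration, calcium overload and extensive death throughout, which washing cannot undo. Residual calcium may also precipitate with the phosphate in DPBS.

Would GAPDH normalisation rescue the comparison? It adjusts for RNA quantity, but sparse, injured survivors can differentiate much less well than a dense, healthy population. That could readily account for SOX-9 at 0.3 and type II collagen at 0.1.

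So I wouldn't reject alginate on this result, which most likely reflects the bath. I'd repeat with roughly 60 to 100 mM calcium chloride made near isotonic, rinse first in phosphate-free saline, and include alginate-free disks given the same bath. I'd check viability at day one before committing to three weeks, then choose the formulation from that comparison.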